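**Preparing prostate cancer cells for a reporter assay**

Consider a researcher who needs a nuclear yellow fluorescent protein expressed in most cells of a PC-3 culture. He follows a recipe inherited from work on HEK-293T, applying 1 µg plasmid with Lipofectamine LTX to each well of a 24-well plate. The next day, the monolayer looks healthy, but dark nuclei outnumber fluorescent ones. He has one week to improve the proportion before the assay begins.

The intuitive remedy is more plasmid, which assumes that delivery is limiting. PC-3, however, can contain far more plasmid than HEK-293T while expressing less. Surplus DNA is thought to activate sensors such as cGAS and IFI16, whose downstream defenses suppress expression. A tenfold reduction in DNA can therefore make most cells positive while lowering interferon transcripts.

**Find the dose first.** Plate 50,000 cells per well and prepare three wells each with 1, 0.5, 0.25, 0.1 and 0.05 µg plasmid. Use 2.75 µL Lipofectamine LTX in all of them. At the recommended working dose of 0.1 µg, this gives 27.5 µL per µg, an unusually high ratio that should be left as it is. Do not make up the mass with carrier DNA, which might undo the benefit, though that has not been tested.

**Read the plate at two times.** Determine the positive percentage, fluorescence intensity and viable cell number at 24 and 48 hours. These may peak at different doses. Use the least DNA that reaches the plateau for the measure you need. For sorting, that measure is viable number multiplied by positive fraction.

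**Check the response.** Compare IFNL1 RNA by RT-qPCR, or interferon lambda by ELISA, across the series and a lipid-only control. Most downstream antiviral genes stay induced at low doses and discriminate poorly.

**Refine if necessary.** Keeping serum present during transfection may add several percentage points. Electroporation is the next option when nearly all cells must express.

**Know the limits.** The dose effect rests on PC-3 with one reagent and one EF1α reporter, and improved complex formation could also explain it. Verify it for each construct. HEK-293T has little DNA-sensing machinery, while T cells express antiviral genes constitutively and may be limited by uptake. Identify other candidate lines by cytokine induction after transfection, since sensor expression alone is insufficient.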